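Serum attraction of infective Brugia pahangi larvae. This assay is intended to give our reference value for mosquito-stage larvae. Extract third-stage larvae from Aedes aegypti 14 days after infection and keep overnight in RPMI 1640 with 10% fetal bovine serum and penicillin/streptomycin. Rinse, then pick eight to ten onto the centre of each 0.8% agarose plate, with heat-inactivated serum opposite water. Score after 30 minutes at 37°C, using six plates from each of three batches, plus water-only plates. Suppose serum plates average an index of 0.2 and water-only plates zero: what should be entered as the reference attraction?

Leave the mosquito-stage reference blank for now. Record 0.2 only as the index for larvae held overnight in medium containing 10% serum, with its variation across the three batches.

The question is whether that overnight hold leaves the larvae equivalent to those emerging from a mosquito, and there are good reasons to doubt it. They have spent many hours bathed in the very attractant being tested, which is ample time for sensory adaptation. Serum-containing medium also resembles the mammalian host and, particularly if warm, can start the transition away from the host-seeking state. A rinse removes surface serum but cannot be assumed to reverse either change. Both would most likely lower the index, so 0.2, a net excess of only about two larvae per plate, may considerably understate the natural attraction. These data cannot say by how much.

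The zero on water-only plates shows that the arena has no side bias, but says nothing about lost responsiveness. Replication does not help either, because every batch received the same hold. For an absolute reference value, any such shift goes straight into the number.

Repeat the assay with larvae extracted into serum-free medium, kept at room temperature and tested within an hour or two. Retain the same plate numbers and water-only controls, and hold part of each batch overnight to measure the effect of storage. Enter the mean and confidence interval from the fresh larvae as the reference.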